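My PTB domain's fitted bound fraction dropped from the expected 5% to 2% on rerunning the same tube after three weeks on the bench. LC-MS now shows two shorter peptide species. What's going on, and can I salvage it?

Your peptide has almost certainly been cut by a trace protease, probably carried over from the protein preparation or introduced by microbial growth. The two species could be the halves from one cut or successive truncations. Fragments that lose part of the recognition motif usually bind much more weakly, so the drop suggests that roughly 40% of the peptide remains intact. The protein may well be reusable.

First, compare a fresh HSQC with the original and check the protein's intact mass, which may already be in your LC-MS run. Check the pH and look for cloudiness too. If the protein is clipped, has sharp new peaks in the random coil region, or has anything growing in it, make a new sample. Match the fragment masses to your peptide to locate the cut, and if it is a phosphopeptide, look for loss of 80 Da as well, since dephosphorylation can also weaken binding.

If the protein is intact, repurify it by size exclusion to remove the fragments and perhaps the protease. Concentrate it, remeasure the concentration, and only then add fresh peptide. Simply topping up the tube is fine for a quick check, but I wouldn't report kinetics from it, because digestion will continue and the fragments may compete or contribute their own dispersion.

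For the next sample, include a protease inhibitor cocktail, 0.5 to 1 mM EDTA and 0.02% sodium azide in filtered buffer. Add peptide just before acquisition and store the tube at 4 °C between runs. Keep a small aliquot at the measurement temperature and check it by LC-MS after one, three and seven days to learn your working window. If cleavage persists, add an ion exchange step, or use a peptide with capped ends if the masses show terminal trimming.

Your original dataset is probably sound, since it gave the expected occupancy while the sample was fresh. Keep that one and leave the rerun out of the analysis.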